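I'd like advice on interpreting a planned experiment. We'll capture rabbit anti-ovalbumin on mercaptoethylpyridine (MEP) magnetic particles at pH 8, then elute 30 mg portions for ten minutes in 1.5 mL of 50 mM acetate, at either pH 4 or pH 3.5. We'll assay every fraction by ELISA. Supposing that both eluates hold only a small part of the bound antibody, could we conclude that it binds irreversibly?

Look at what the two arms have in common: a lot of solid in a single small dose of dilute buffer. In that arrangement, material divides between surface and liquid, and the solid may even pull the liquid away from its nominal pH. Perfectly reversible binding can then look permanent.

Both of your tubes contain 20 mg/mL particles in weak acetate, so both could fail for the same reason, and you might abandon a usable adsorbent. You could conclude only that those two eluents were inadequate at that concentration.

For batch elution from MEP, acetate strength and particle concentration can count for more than extra acidity. Release can stay below 20% in 50 mM acetate, be no better at pH 3.5, and yet reach about 75% in 0.5 M at pH 4. Buffering and salt probably contribute, though their shares are unknown. Not every lab finds this, so test it before interpreting a failure.

Add arms with 0.1, 0.5 and 1 M acetate at pH 4, keeping the loading, volume and time the same. Calculate release as eluted antibody divided by what remains of the feed after subtracting unbound and wash antibody. If release climbs with strength, that antibody was reversibly bound. Run SDS-PAGE for albumin too, since purity can fall to about 75% at 0.5 M, and adopt the lowest strength that meets your yield target.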